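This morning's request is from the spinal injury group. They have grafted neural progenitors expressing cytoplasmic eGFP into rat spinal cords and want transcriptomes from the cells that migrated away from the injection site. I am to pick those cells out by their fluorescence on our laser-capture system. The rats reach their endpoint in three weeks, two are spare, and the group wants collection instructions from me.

My instinct is to snap-freeze, but that risks barely visible cells. Fixing would sacrifice RNA I cannot spare. In mouse brain, sucrose without fixative carries bright eGFP through ethanol and xylene while allowing RNA integrity numbers above 8.

I'll request buffered saline perfusion, then 20% sucrose, with volumes scaled for rats, and a refrigerated night in 30% sucrose before freezing. I can't assume this transfers to grafted cord, so the spares go first. I'll check fluorescence after drying and RNA from residual tissue, considering fixation only if that pilot fails.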